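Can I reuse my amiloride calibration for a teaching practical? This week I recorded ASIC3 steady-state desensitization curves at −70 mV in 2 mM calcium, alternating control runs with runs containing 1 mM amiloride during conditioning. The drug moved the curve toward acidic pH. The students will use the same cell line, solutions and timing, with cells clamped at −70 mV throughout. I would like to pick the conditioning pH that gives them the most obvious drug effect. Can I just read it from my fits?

Yes, you can. A calibration like this misleads when it is carried from a negative voltage to a positive one. Amiloride is positively charged, so depolarization weakens its pore block, and its shift of steady-state desensitization nearly disappears as well, even though its other gating effects remain. Your students will condition and test at the voltage you calibrated, so your curves already describe what they will encounter. You need no extra voltage series.

For each curve, calculate the available fraction as 1/[1 + 10^(n(pH50 − pH))], using its own fitted midpoint and slope, since amiloride makes the curve shallower. Subtract the control fraction from the drug fraction and choose the pH where that difference is greatest. It will usually lie between the two midpoints.

Have the class follow your timing exactly, keep amiloride out of the test solution, and record a drug-free response in the same session. The size of the shift varies somewhat between batches of cells, but the rescue of current should be easy to see.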